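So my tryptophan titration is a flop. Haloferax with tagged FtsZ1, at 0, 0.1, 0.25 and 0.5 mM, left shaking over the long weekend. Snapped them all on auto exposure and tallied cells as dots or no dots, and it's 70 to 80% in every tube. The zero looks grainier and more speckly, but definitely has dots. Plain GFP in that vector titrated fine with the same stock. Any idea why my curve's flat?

My best bet is that your readout is hiding the response. The promoter leaks in stationary phase, and FtsZ1 is stable and assembles readily, so uninduced cells can have dots as often as induced ones. They tend to hold several small, dim spots, while induced cells hold one large focus, perhaps ten times brighter. Auto exposure and a dots or no dots score both erase that difference. Your grainy, speckly zero fits this, and the plain GFP result suggests the stock and promoter are fine.

I'd tackle these in order.

1. Fix the imaging. Set the exposure on the 0.5 mM sample without saturating it, then keep illumination, gain and display range identical. If the zero looks empty, add a labeled, rescaled panel. Measure background-subtracted mean fluorescence for 100 or more cells per tube, and score rings, foci (number, size and brightness) and cell shape separately.

2. Use growing cells. After a long weekend they were probably stationary, when FtsZ1 localization is less representative. Start from the zero tube, because its dots should clear in about 12 hours of regrowth, leaving faint rings, while bright induced foci can persist and are probably aggregates. Dilute into fresh Hv-Ca at each concentration, grow for 12 to 18 hours, and image at OD 0.2 to 0.5. Avoid yeast extract, which supplies tryptophan.

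3. Check that the dots at zero are real. Stretched noise and autofluorescence can both pass for foci, so image an empty vector strain alongside. In two consecutive frames, real foci should persist while random noise changes. Hot pixels stay put when you move the stage.

The quickest check is to open your existing raw files and compare exposure times. If the zero needed much longer, it really was dimmer. Provided gain and illumination were constant, subtracting background and dividing by exposure time may even recover a rough curve today.

If it's still flat with fixed settings and growing cells, extend the series to 1 and 2 mM and run a western against the tag, which will also reveal cleavage. Equally strong bands throughout would make me sequence the promoter in this construct. For localization, choose the lowest concentration giving clear midcell rings in normally shaped cells, since excess tagged FtsZ1 can disturb division. Even continuous 0.25 mM can be too much, so reduce or shorten induction if single bright foci persist.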